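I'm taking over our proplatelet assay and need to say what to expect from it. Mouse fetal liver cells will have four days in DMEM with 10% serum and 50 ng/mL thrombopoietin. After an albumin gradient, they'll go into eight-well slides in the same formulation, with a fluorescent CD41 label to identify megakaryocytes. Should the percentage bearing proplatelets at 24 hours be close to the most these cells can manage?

Contaminating liver cells might seem likely to dilute the score, but the CD41 label lets me leave them out of the count.

I'm less comfortable about measuring a finishing step under conditions chosen for expansion. If cells can finish only during a particular stretch of their cycle, anything urging them through another round may reduce their opportunities. The score then describes the medium as much as the cells.

For proplatelets that stretch is almost always G1, and the urging would come from serum. It supports the endomitosis I want during the first four days, but probably competes with what I want on the fifth. I therefore expect proplatelets, though quite possibly from fewer cells than could make them. Calling that number a ceiling could sell the culture short.

Taking serum away once the cells are mature can increase the 24-hour percentage, seemingly because they stay in G1. Experience elsewhere is mixed, so I won't promise a gain or put a size on it until I've measured ours.

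I'll mature three independent preparations in serum as planned. Directly after each gradient, I'll wash gently without serum and put half into warm, serum-free DMEM and half into complete medium, keeping thrombopoietin equal. I'll image hourly, confirm that the extensions are beaded and tubulin-rich, and track viability and total numbers so that vanishing round cells can't pass for an improvement.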